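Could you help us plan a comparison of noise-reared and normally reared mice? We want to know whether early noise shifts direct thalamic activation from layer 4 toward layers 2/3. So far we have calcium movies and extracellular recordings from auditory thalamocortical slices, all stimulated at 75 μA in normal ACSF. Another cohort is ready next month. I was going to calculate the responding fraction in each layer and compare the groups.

A quick comparison could report a shift in thalamic targeting when only cortical excitability had changed. Most responders in your movies probably fired in UP states, recurrent bursts that imaging cannot separate from direct spiking. Repeating the work at low current would also mislead you. Bursts often start before short-latency spikes are recruited, so avoiding them that way removes the population you want to compare.

Use the next cohort as follows.

1. Run an intensity series in both groups, since the evidence for that ordering is limited and rearing might alter it. Normal ACSF may do if both show reliable, pulse-locked spikes far below burst threshold.
2. Otherwise, place each imaging field at the peak early layer 4 response, and watch layer 5 continuously for sustained multiunit activity at 0.5–3 kHz.
3. For each slice, find a current that gives UP states on successive trials with four pulses at 40 Hz in normal ACSF. Take reference images.
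4. Switch to about 4 mM CaCl₂ and 4.2 mM MgCl₂ in ACSF lacking phosphate and sulfate. Proceed only if that current leaves the early field potential intact and evokes no UP states. Your comparison depends most on this step. Persistent bursts call for a lower current, verified in both solutions.
5. Stay in high divalents and average a minimum of nine burst-free trials. Responders must exceed three baseline standard deviations in ΔF/F over approximately 130 ms.
6. Confirm recovery after washout.
7. In each group, calibrate detection against cell-attached spikes, and patch a subset for latencies under 10 ms and jitter under 1 ms. Apply CNQX plus APV last, and exclude cells that still respond as antidromic.

Then compare the laminar fractions, treating the animal as the replicate. Expect small fractions, and report that high divalents raise spike threshold and may conceal some direct responders.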